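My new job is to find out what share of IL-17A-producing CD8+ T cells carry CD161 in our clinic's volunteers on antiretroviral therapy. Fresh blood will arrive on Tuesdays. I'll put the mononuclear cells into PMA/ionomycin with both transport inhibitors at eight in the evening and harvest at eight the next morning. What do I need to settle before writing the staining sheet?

Fewer CD8+ cells stain for surface CD161 after this treatment, so my usual stain could miss producers that began positive. Staining after permeabilization finds more, on scant evidence. I'll try CD161 before fixation and after permeabilization on one donor's stimulated and unstimulated cells. If the surface percentage survives stimulation, I'll keep that stain. If it drops and the later stain recovers signal, narrowing the gap while known negatives stay negative, I'll switch and call it combined surface and intracellular CD161. Failing both, I'll measure CD161 before stimulating.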